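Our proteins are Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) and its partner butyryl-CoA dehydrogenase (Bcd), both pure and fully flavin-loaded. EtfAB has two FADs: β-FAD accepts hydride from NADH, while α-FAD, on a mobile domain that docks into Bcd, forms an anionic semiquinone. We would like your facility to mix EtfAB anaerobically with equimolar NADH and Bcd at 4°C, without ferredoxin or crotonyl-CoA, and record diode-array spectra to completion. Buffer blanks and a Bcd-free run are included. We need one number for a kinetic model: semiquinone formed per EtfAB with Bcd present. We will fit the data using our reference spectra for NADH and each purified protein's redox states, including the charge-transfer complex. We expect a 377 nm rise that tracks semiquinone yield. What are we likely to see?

If α-FAD keeps its anionic semiquinone when Bcd is present, you should see NADH disappear, the oxidised flavin band near 450 nm fall, and a feature grow near 377 nm. NADH consumption and hydroquinone formation both subtract absorbance there, but your full-spectrum fit covers that. It should also handle electrons passing to Bcd, which is likely because one NADH supplies two electrons and Bcd can accept them without crotonyl-CoA.

The harder question is whether a weak 377 nm rise would necessarily mean little semiquinone. Your references describe each protein alone, whereas docking places α-FAD in a new environment beside another flavin. That could shift its pKa enough to give the neutral semiquinone, or stabilise a radical on Bcd that the isolated protein never accumulates. I can't say that either happens, but neither the blanks nor the Bcd-free run tests for them.

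A neutral semiquinone absorbs much less near 377 nm and has a broad band at roughly 550 to 650 nm, overlapping the charge-transfer absorbance. Your fit could therefore account for it as extra charge-transfer complex plus a mixture of oxidised and reduced flavin. You would get a low semiquinone yield, possibly with acceptable residuals, and it would look much like electrons draining into Bcd. Since that yield is the one number you need, the ambiguity matters.

I would expect the 377 nm rise without Bcd, but with Bcd it may be smaller or transient, possibly with more long-wavelength absorbance, and it need not track total radical. We should run the mixing as proposed, include a neutral semiquinone spectrum in the fit, and freeze a matched anaerobic endpoint sample for quantitative EPR, which counts both radical forms and ignores the charge-transfer complex. Use that spin count per EtfAB in your model, treating it as the total across both proteins.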